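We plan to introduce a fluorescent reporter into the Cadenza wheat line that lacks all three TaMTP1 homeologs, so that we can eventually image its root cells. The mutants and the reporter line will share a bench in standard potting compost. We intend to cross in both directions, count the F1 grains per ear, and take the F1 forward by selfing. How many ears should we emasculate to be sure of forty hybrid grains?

A hybrid grain arises when viable pollen meets a working pistil, so the expected count is ears multiplied by florets per ear multiplied by success per floret. For Cadenza triple knockouts in plain compost, the last term is zero in both directions. Excess zinc leaves their pollen starchless and unable to germinate, and their poorly developed stigmas give no seed even with wild-type pollen. In soil with half the zinc, a few florets accept wild-type pollen, but the grains never fill.

Extra ears cannot multiply zero into forty, so fertility has to be restored first. Identify the knockouts young, rinse their roots clean, and replant them in 1:1 sand and perlite by volume, beside wild-type siblings. Feed three times weekly to maturity with 0.005 µM ZnSO₄ in a pH 5.8 solution of 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES.

Crosses then work either way. Raise the knockout parents like this, and set the ear number from the grains per ear in your first crosses.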